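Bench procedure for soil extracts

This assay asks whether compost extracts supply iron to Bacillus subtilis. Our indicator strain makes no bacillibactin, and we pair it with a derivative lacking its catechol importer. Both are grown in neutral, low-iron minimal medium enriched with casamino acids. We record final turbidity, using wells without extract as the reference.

1. Check the reference wells before using any extract. Commercial casamino acids can carry catechol-like substances that deliver iron through catechol importers. The indicator may then grow unaided while its mutant stalls, leaving little room to detect an active extract.
2. Inoculate washed cells of each strain into base medium, base plus casamino acids, and both media plus 20 µM FeCl₃. The evidence comes from staphylococci, so Bacillus needs its own test.
3. Look for a supplement-dependent parent advantage that iron erases, and confirm it by restoring the importer. A gap that survives added iron points to another defect.
4. Drop the hydrolysate where possible, since Chelex strips metals but may leave organic carriers. If growth is weak even with iron, add the least filter-sterilized purified amino acid mixture that gives good yield, covering auxotrophies.
5. Validate that medium, because the substitution is only a precaution. Both strains should grow poorly alone and well with excess iron, and a known usable catechol should rescue only the parent.
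6. Report each strain's blank-corrected OD with extract minus that without, so background growth earns no credit.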